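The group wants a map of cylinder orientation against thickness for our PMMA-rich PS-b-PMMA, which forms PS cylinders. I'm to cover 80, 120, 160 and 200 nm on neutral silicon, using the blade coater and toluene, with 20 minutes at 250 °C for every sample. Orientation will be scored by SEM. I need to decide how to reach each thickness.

Repeating a pass would be an easy way to get the thicker ones. But then the number of internal boundaries would rise along with the variable I mean to study. Even a faint boundary can leave a lasting mark if the material on each side becomes ordered before the sides blend, because order slows the blending.

A first blade coat can survive a second, and the two probably microphase-separate on their own at first. I couldn't deduce the direction from that, but PS cylinders at 160 nm are known to be vertical in one coat and horizontal in two. If I switched to double passes halfway up the series, I could report a critical thickness that merely marks my change of method.

Stacked coats need their own curve, since annealing won't reliably make them equivalent to single ones. I'll make all four map samples in one pass each, varying concentration and speed from starting ranges of 1–3 wt% and 15–35 mm/s. Separately, I'll prepare two 80 nm coats, checking that their thicknesses add. Comparing its cross-section with the single 80 and 160 nm films should show what a layer does alone and what joining changes. Only the single-pass films will go on the thickness map.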